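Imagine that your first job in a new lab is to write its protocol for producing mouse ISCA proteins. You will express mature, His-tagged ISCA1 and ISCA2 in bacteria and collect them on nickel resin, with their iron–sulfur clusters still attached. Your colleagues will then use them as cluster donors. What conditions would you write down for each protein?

Most of you would write "exclude oxygen throughout." That suits ISCA2, but ISCA1 can drop out of solution that way. Isolated in air, in low-salt Tris with detergent, it is almost fully loaded with [2Fe–2S] and can donate in a separate, anaerobic assay. Check both properties, because laboratories' results conflict.

Air can also change a bound cluster's type or attachment site, so purify each protein both ways and look at spectra first. If they match, let soluble holoprotein recovery decide. If only air delivers, identify the cluster independently. If they differ, write "anaerobic" in your protocol.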